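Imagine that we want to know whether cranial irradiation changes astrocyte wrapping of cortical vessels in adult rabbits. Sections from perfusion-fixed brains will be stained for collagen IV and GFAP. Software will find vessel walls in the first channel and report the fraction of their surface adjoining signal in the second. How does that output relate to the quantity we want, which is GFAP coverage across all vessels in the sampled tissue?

Begin with a total vessel surface S. Staining divides it into a detected part and a missed part. Call the missed fraction f, and let GFAP coverage be d on detected walls and m on missed walls.

The covered surface is S(1 − f)d + Sfm. Dividing by S gives the desired coverage:

C = (1 − f)d + fm.

The software sees only detected walls and reports d. Its error is therefore:

d − C = f(d − m).

This vanishes only if nothing is missed or both parts are equally covered. Neither condition can be assumed. In perfusion-fixed adult rat cortex, GFAP-rich segments very often have faint or absent collagen IV, even after pepsin. That does not fix the sign of the error, since segments lacking both signals easily escape notice. For rabbits, the rat pattern is grounds to measure f, and the two planned channels cannot supply it. The procedure follows.

1. Add a third channel to spare irradiated and control sections, using an endothelial marker that remains continuous after retrieval.
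2. Trace vessels from that channel in z-stacks, and estimate f as the share without collagen IV.
3. Compare this share between GFAP-rich and GFAP-poor segments to see whether omission is selective. Match depth and caliber, since either can influence staining.
4. If gaps exist, first try a mask made from an independent label. Verify its continuity, or it will bring its own f. For intravascular tomato lectin in mice, the missed vessel area can be about two-fifths.
5. Compare GFAP staining with conventionally fixed controls, because the derivation assumes that labeling leaves GFAP unchanged. Fluorescent gelatin perfusion violates this in mice by reducing GFAP-positive area. A cold-perfused fluorescent dextran–acrylamide cast is nearly complete and spares GFAP in mice, but needs both checks in rabbits.

Finally, use the mask that passes to divide GFAP-apposed surface by total surface for each animal.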